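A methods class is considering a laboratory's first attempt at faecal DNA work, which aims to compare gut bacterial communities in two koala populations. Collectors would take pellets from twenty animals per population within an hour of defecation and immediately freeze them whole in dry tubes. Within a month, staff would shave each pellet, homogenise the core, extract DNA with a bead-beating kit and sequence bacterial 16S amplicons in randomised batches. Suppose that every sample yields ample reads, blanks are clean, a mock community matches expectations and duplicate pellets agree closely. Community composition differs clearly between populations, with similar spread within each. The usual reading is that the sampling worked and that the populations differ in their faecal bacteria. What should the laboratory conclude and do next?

Faecal profiling relies on a sample retaining the bacteria it left the animal with, and on their DNA being recovered comparably across groups. Koalas produce firm pellets full of eucalyptus residue, so it is fair to ask whether either requirement fails.

Growth after defecation or contamination from the ground could distort the community. Collection within an hour, immediate freezing and removal of the surface leave little opportunity for either, and a month of frozen storage is unremarkable. Dry tubes are adequate because the cold does the preserving.

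Shaving would be a poor choice if the aim were koala genotyping, since shed gut cells are concentrated on the outside. Here the target is bacteria, which are abundant throughout the core. Patchiness within an animal's output is also an unlikely explanation when homogenised duplicate pellets agree closely.

Eucalyptus is known to be rich in tannins and other phenolics that can inhibit PCR, and the mock community alone would not test that. However, every real sample gave ample reads and the duplicates were reproducible, so there is no sign of troublesome inhibition. Leaf chloroplasts can also amplify with 16S primers, but their reads are recognised and excluded in ordinary taxonomic processing, and nothing stated suggests that they have displaced the dense bacterial population of a hindgut fermenter.

Could inexperience have produced the separation? Clean blanks argue against reagent contamination, the mock community supports the workflow, and randomised batches prevent processing from systematically tracking population. Similar spread within each group also means that the result is not merely one population being more variable. With twenty animals in each, a clear separation is unlikely to rest on a few odd individuals.

Diet, habitat or host ancestry might each cause the difference, but these are possible explanations of the finding, and the proposed claim does not choose among them.

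The laboratory can be confident that its sampling worked and that these two populations, as sampled, differ in faecal bacterial composition. It should keep the protocol, report the comparison and go on to identify which taxa contribute most.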